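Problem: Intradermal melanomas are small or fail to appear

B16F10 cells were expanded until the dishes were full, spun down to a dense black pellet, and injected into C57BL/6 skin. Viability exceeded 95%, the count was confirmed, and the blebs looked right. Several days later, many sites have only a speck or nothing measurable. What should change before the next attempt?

Likely cause: The culture was overgrown. Black seems natural for melanoma, but B16F10 cells that pellet gray to white make better tumors. Crowded cells darken, become dendritic, and probably enter a more differentiated, slower-growing state. They still exclude trypan blue, so repeating the viability test will reveal nothing.

Remedy:

1. Discard the blackened culture and thaw another vial into DMEM with 10% serum.
2. Make the first split at 50–60% confluence, and use the cells after three to five passages.
3. Keep every passage under 80%, roughly 6 × 10^6 cells per 10 cm dish. Get extra cells by plating extra dishes.
4. Look at the pellet after each spin, and start over if it is black. Darkening medium is another warning.

Confirmation: Four days after injecting 2 × 10^5 viable cells, over 90% of mice should have tumors wider than 2 mm. Otherwise, revisit color, density, counts, viability, and needle depth.

The color guide comes from a single laboratory. With another medium or subline, compare against your own sparse culture and check color against tumor size before rejecting batches.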